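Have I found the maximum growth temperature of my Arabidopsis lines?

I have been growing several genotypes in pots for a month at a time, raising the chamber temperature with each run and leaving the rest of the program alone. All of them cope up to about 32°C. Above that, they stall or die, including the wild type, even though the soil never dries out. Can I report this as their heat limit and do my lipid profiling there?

Results like these commonly arise when a chamber gets hotter while its relative humidity stays around 60%. Between 22 and 36°C, that roughly doubles evaporative demand. Seedlings probably then lose water faster than they can absorb it, even from wet soil, and the apparent limit can land some 4°C too low. In humid air, Arabidopsis can grow vegetatively for about a month at 36°C, so you have not yet established your lines' limits.

Repeat the hot runs at 80% relative humidity or higher from transfer to harvest. Verify this with a logger at plant level once the chamber is hot. If it cannot keep up, add a humidifier or vented domes and check the temperature again. Count new leaves as you go, and sample lipids from growing rosettes after 25–30 days.

The 80% recommendation comes from narrow practical experience, so check it by growing wild type at your old and new humidities at the same temperature. If only the humid plants grow, dry air was restricting them. Whatever limit you eventually report, give the humidity with it.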